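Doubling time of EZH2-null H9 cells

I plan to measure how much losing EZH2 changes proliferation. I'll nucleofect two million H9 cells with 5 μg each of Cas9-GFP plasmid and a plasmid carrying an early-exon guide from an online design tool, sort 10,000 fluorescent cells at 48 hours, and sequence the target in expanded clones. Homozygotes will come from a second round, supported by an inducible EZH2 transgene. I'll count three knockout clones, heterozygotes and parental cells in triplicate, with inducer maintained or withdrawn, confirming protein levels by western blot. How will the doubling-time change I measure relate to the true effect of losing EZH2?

The change you measure should be a good estimate of the true effect of losing EZH2, within counting error and clone-to-clone variation. Expect a longer doubling time after inducer withdrawal, once the blot shows that EZH2 has gone and existing H3K27me3 has had several divisions to dilute.

Cas9 could cut similar sequences elsewhere, but to mislead you, such a mutation would have to alter growth and also track with EZH2 status. Transient expression of a guide chosen with a design tool makes a growth-altering hit fairly unlikely. More decisively, each clone carries the same mutations whether the inducer is maintained or withdrawn. An off-target growth defect would appear in both conditions and could not explain the difference between them. This holds even for a mutation that all three clones inherited from one heterozygous parent.

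Use the paired comparison within each clone as your main estimate, and report the mean and spread across the three. Parental and heterozygous cells will show how completely the transgene restores normal growth.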